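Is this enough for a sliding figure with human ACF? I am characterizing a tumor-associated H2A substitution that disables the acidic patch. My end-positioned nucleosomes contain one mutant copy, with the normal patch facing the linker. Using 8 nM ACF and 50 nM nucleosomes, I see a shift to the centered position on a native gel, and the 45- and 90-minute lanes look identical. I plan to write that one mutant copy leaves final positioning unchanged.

Sample out to about 90 hours, including 4, 17 and 48 hours, and run 125 nM ACF alongside before writing that. ACF moves these octamers toward the intact patch, through the center and onward. With less enzyme than nucleosome, the centered intermediate can look final because the band may take overnight to days to fall again. Accept an endpoint only when late samples several-fold apart agree and resemble the excess-enzyme result. That timing rests on qualitative Drosophila gels, so shorten it if your pilot shows human ACF finishes sooner.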